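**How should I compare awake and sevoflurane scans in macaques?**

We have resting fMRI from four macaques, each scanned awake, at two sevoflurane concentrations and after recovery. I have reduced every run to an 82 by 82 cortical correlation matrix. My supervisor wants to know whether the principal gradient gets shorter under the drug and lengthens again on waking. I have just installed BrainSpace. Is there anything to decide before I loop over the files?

**Accepted answer**

Commit now to one primary analysis and a broad set of kernel and density variants. I would make diffusion map embedding with cosine similarity, 10% density and alpha 0.5 the primary. Then fill in this grid, setting the arguments explicitly.

| Kernel | Densities | BrainSpace sparsity |
|---|---|---|
| Cosine | 10%, 50%, 90% | 0.9, 0.5, 0.1 |
| Normalized angle | 10%, 50%, 90% | 0.9, 0.5, 0.1 |

The conventional choice, normalized angle at 10%, can miss anaesthetic contraction on an atlas like yours, so a null from it does not establish absence. It leaves roughly eight connections per region and gives even nonoverlapping profiles an affinity of 0.5. That may wash out state differences, though the explanation is untested. Either cosine or higher density can help, but combining them may bring nothing extra. Don't spend much time on alpha, which has little influence.

Before running statistics, count the connected components of each affinity graph. You need exactly one. Sparse cosine graphs can split or nearly split, pushing eigenvalues towards one and inflating gradients scaled by λ/(1−λ). If you see this, increase density for the whole dataset.

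Next, take each run's maximum minus minimum and compare states within each setting, accounting for repeated runs from the same monkey. Publish all six variants with standardized effect sizes, whichever has the smallest p-value. Look for a consistent direction and for re-expansion in your recovery scans. Any control intervention that leaves the animals unconscious should not reverse the contraction.

Also calculate the second gradient's range and the dispersion, which sums regions' squared distances from their centroid over three gradients. Eigenmode-based hierarchical integration is another candidate for following arousal.

The support for these choices is limited, and the pipelines have not been tested directly against each other, so let your grid show how robust the answer is.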